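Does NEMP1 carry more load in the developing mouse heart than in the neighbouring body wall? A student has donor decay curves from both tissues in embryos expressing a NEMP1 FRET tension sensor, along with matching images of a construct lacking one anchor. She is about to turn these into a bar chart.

Subtracting the truncated control assumes that truncation removes only force. Force lowers FRET, so controls usually have shorter lifetimes, yet limited evidence puts NEMP1 and nesprin-2G controls above their sensors in mouse embryos. Therefore compare means, check the control's localisation and regional stability, confirm that donor-only reads longest, and test that Rho-kinase inhibition shortens the sensor's lifetime.

Tissue also emits, giving A·exp(−t/τauto) + B·exp(−t/τsignal). Fix the fast τauto, probably autofluorescence, from the whole field, and compare only the full-length sensor's τsignal between tissues.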